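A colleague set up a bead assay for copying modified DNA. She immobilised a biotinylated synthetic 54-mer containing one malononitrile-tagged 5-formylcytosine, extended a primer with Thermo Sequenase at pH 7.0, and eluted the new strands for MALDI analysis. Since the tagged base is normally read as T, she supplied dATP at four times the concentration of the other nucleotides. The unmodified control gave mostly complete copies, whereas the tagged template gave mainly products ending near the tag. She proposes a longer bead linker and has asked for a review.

The nucleotide ratio should be changed before the linker. The control copies well on the same beads, while the tagged template stops where this polymerase is expected to pause. Both A and G can enter opposite the adduct at pH 7.0, and extension falters after A. By the estimate 1.7[dATP]/(1.7[dATP] + [dGTP]), her mix directs about 85% of insertions towards A. Reversing the ratio brings that to around 30%. The factor comes from the related KlenTaq enzyme and does not give the fraction that stalls.

She should repeat the extension with dATP at 37.5 µM, dGTP at 150 µM and both pyrimidine dNTPs at 75 µM, leaving it for two hours at 60 °C.

Performance on beads needs checking, and her instrument suits the task. The masses of the existing short products can show whether A was added opposite the tag. She can then compare short and complete products under both mixes, treating MALDI intensities as a rough guide. If substantial stalling remains, she can lower the ratio further, backing off if new stops appear where the template calls for A.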